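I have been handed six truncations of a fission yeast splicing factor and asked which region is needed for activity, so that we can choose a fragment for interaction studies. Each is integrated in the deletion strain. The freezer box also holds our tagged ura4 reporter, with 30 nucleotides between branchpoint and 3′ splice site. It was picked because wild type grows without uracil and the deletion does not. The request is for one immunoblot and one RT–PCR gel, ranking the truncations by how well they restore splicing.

Any ranking depends on a measurable gap between wild type and the deletion, and so far I only know that they differ on plates. Cells can grow on less Ura3-type enzyme than a blot can detect. This reporter may stop the deletion from growing precisely because it barely splices even in wild type. If so, active and inactive fragments would give similarly empty lanes, and I could choose the wrong region.

First, I will calibrate with just wild type and the deletion. I will make spacings of 12, 16 and 21 nucleotides to accompany the 30, checking that I introduce no nearer acceptor site. These distances are only starting points for our intron.

Second, I will run all four in both strains by RT–PCR and immunoblot, and spot them without uracil and on 5-fluoroorotic acid. Counterselection may expose mild defects that uracil-free plates miss.

Third comes the decision that matters most. For gels and blots, I want the construct with a wild-type product well above background and a clear drop in the deletion. It is fine if both strains grow with it. I will keep the weak construct for plates, and use it throughout only if its wild-type bands turn out to be clear.

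Fourth, I will test the six truncations with the chosen reporters, confirming that each fragment is expressed. The efficient construct goes alongside as a detection control. Truncated reporter protein, if visible through an N-terminal tag, will show that the reporter is expressed. If these controls work but wild type and deletion both lack spliced product, I need a stronger reporter before ranking anything.

Finally, I will quantify spliced RNA by qPCR with an exon-junction primer, checked on plasmids with and without the intron. Using another transcript from the reporter plasmid as reference, abundance is 2^(Ct reference − Ct spliced), provided amplification is nearly perfect. I will recommend a fragment from those values and the blots, and show the calibration series beside them.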